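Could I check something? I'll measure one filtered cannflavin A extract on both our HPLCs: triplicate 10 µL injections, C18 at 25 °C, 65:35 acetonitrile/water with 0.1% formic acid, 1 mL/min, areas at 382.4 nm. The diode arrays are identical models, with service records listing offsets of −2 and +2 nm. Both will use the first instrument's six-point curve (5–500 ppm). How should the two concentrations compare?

Let's start with what peak area responds to: absorbance at the wavelength actually reaching the diodes. Cannflavin A is a flavone whose long-wavelength band peaks near 340–345 nm, so 382.4 nm puts us far down its falling edge. Taking the offsets as actual minus set wavelength, we're measuring at 380.4 and 384.4 nm. At the maximum, that gap would barely matter. Here, we might lose roughly 5–10% of the signal per nanometre, and borrowing the first instrument's curve leaves that loss uncorrected.

Could something else give the difference? A slightly mismixed mobile phase mainly shifts retention, with little effect on area at fixed flow. A coeluting pigment could add signal, and would leave a peak even with no cannflavin present. But we'd see it on both instruments, whereas the wavelength effect would appear even with pure standard.

So we should expect the second instrument to read lower, by roughly 20–35%, despite tight triplicates. The first should be about right, because its standards share its offset. If the records use the opposite sign convention, the second will read higher instead. We can measure the exact gap by running one standard on both, and remove it by calibrating each instrument separately, preferably near 342 nm.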